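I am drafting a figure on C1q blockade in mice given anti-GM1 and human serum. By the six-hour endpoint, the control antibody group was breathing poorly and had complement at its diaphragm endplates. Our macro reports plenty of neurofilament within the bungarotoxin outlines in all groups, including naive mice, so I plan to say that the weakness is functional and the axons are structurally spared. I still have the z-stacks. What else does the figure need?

Poor breathing and deposited complement alongside plentiful neurofilament is the combination that catches my eye. Your macro adds up stain without asking whether it is connected, and six hours after anti-GM1 a terminal can be in pieces that all still fluoresce. You cannot yet say that the axons are spared.

The figure needs a panel showing the percentage of normally branched terminals. This behaviour is not widely documented, so look at a few injured and naive stacks first and agree on reference pictures. Next, sample 100 or more endplates per mouse from bungarotoxin alone. Ask someone unaware of the groups to label each as continuous, fragmented or empty, tracing gaps through the depth of the stack. Only continuous terminals go in the numerator, while all three kinds go in the denominator. Compare groups with one point per mouse, and display the full breakdown too.

Naive mice should be almost entirely normal, a second scorer should concur, and anti-GM1 binding should match between the exposed groups. State that you added this scoring after running the macro.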